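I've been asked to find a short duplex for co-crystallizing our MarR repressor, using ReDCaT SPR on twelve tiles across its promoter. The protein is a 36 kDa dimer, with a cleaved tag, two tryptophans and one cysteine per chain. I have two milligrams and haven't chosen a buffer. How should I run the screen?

I'll be judging binding by weight, with a molecule that could bond to copies of itself. Whenever that happens, each attachment brings extra mass along, and incidental contacts can look as impressive as real recognition.

Here the possible link is the cysteine. Oxidized MarR protein with just one per chain can respond strongly on every tile, probably because disulfides join dimers into multimers. I don't know that ours will, but I could spend months crystallizing it with the wrong DNA.

So I'll add fresh 1 mM DTT to HBS-EP+ from the first screen, for both running and dilution. I'll inject 10, 100 and 1,000 nM, include an unrelated probe, and truncate only tiles that stand above it. If everything binds, I'll pre-reduce the protein and repeat before trying lower concentrations, salt or competitor.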